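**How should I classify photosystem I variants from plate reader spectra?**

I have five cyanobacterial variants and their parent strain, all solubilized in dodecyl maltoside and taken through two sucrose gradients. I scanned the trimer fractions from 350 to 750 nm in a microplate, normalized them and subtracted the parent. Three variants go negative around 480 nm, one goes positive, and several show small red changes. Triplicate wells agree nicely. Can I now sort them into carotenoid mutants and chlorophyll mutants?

Put all six samples through another gentle gradient, and compare each difference spectrum before and after. Loosely attached carotenoid can survive two gradients unevenly, producing signals at 350–520 nm. A variant carrying less than the parent goes negative, and one carrying more goes positive. Since you use one reference, extra pigment in that tube could create several apparent mutants at once. Replicate wells share the carryover, and HPLC would add it to the integral pigment.

First, scan aliquots against matched blanks, using equal well volumes and aiming for an absorbance of about 0.8 at 680 nm. Mix each remaining sample with an equal volume of sucrose-free buffer (30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% dodecyl maltoside). Load onto fresh 10–30% sucrose gradients made in that buffer and run them together in a swinging-bucket rotor for 12 hours at 240,000 × g. Don't substitute a desalting column, which is unlikely to separate the pigment, or a harsh wash, which may strip the complex.

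Pull the trimer bands and scan identically. For every baseline-corrected spectrum, calculate S(λ) = N × A(λ)/Q, with Q the 550–750 nm area and N the chlorophyll count per monomer. Keep N equal for simple shifts. Gaining or losing one chlorophyll alters the scale by about 1%. Subtract the parent from the same stage, then plot each variant's two curves together.

- If the blue feature disappears and the red is steady, it was loose carotenoid.
- If it only gets smaller, run another gradient and look for a plateau.
- If the red difference also changes, check for damage or free chlorophyll.
- If a feature is unchanged and exceeds the scatter between separate parent preparations, it is a candidate mutation effect.

Confirm carotenoid candidates by analysing the repurified pigments or by structure. This approach has had little testing, so let the overlays tell you how many spins you need. If weakly held pigments interest you, report both stages, as cleanup might remove a real difference.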